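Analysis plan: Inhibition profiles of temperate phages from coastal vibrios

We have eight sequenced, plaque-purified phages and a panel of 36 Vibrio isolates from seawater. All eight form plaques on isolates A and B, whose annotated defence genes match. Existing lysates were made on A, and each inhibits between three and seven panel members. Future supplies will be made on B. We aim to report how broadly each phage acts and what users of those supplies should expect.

**Unit of analysis.** Each phage and propagation host combination will be analysed separately. Switching host can multiply spot coverage severalfold, even from roughly 10% to 70%. We will not pool stocks on the grounds of sequence identity, CsCl purification or shared restriction-modification genes, since none establishes equal DNA modification.

**Primary comparison.** All sixteen stocks will be spotted concurrently at one titre in triplicate. Coverage will be reported with and without turbid zones. Overlap will be 2c/(a+b), for stocks inhibiting a and b isolates with c shared. Genotype comparisons will stay within a propagation host.

**Forecasts.** Initial intervals for B stocks will extend from some narrowing to most of the panel. Completed pairs will guide the direction and size predicted for the rest. Existing evidence is too sparse to supply a general multiplier.

**Discordant pairs.** These will undergo gradient purification and retesting, sequencing for mutations and prophages, and reciprocal passage to test reversibility. Claims of productive infection will require plaques at dilution, with titres expressed relative to A. Claims of methylation will require comparison of native DNA.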